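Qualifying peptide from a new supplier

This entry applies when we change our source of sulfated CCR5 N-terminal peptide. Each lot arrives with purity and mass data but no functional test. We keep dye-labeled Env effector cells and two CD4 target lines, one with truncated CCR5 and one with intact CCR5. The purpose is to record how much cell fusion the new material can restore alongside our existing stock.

1. Establish each line's warmest nonfusing temperature, including peptide for truncated CCR5. Expect roughly 27°C for truncated and 18°C for intact. The truncated receptor engages poorly at the colder setting.
2. Put 200 μM peptide in the medium used to combine the cells. This is the critical step: receptor engagement appears to take hours and to require bound peptide, so late addition can make a good lot look weak.
3. Hold each line at its temperature for two hours. Going straight to 37°C can understate rescue severalfold, probably because Env inactivates before assembly.
4. Leave the peptide in, allow two hours at 37°C for fusion, and image.
5. Compute F as fused cells over fused cells plus unfused targets contacting effectors. Record 100 × [F(truncated with peptide) − F(truncated alone)] / F(intact), which removes background.
6. Verify arrest by adding saturating gp41 inhibitor to control wells before warming. Dye should not mix.
7. Because support for this timing is limited, include direct-coculture, late-addition and longer-hold wells. Record receptor density, and label the plateau value as rescue capacity under favorable conditions.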